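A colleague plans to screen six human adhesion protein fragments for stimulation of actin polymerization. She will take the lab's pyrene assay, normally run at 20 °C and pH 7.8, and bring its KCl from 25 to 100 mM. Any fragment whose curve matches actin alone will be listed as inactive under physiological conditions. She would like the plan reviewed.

This screen could discard active fragments. Added salt silences activated talin and vinculin in that cool assay, although they strongly stimulate assembly in 100 mM KCl at 37 °C and pH 7.0. Whether her fragments behave likewise needs testing. She should set all three variables to those cell-like values, adjusting the buffer's pH while it is warm. Each fragment also needs the original 25 mM assay as an activity control, with maximum rates compared against actin alone in the matching condition. The screen should go ahead once both conditions are included.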